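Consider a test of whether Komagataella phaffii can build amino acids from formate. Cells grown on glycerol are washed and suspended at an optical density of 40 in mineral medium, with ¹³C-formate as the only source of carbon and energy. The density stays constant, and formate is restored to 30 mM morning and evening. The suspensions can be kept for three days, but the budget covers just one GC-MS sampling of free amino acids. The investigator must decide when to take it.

The tracer here is also the only fuel, and it is a poor one. Each formate oxidised supplies one NADH, whereas assimilation spends both ATP and reducing power. The cells probably starve as the days pass, allowing unlabelled carbon from their own biomass to replace labelled molecules in the free pools. Enrichment can therefore peak and fall despite regular feeding, and a third-day harvest can understate assimilation.

Take the sample at about 24 hours, while formate is still being consumed. To confirm consumption, measure residual formate before every feed, subtract it from the concentration just after the preceding feed, and divide by elapsed time and cell density. Harvest sooner if this rate falls sharply.

Compare the fraction of molecules containing no ¹³C (M+0) with that in parallel suspensions given unlabelled formate, beginning with serine and methionine. Accept a decrease only if it exceeds both measurement error and replicate scatter.

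The recommended time rests on limited evidence and may shift with the preculture. When resources allow, a later sample will show how much label a particular system loses.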